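Lock an uncertain part of a model, and its error moves into the parts still free. Today's reading had a good example. An enzyme crystallized with zinc can still hold manganese, which has fewer electrons. Model it as zinc, and the fit simply makes the site partly empty or the atom more mobile. Good agreement with the data can therefore conceal a false premise.

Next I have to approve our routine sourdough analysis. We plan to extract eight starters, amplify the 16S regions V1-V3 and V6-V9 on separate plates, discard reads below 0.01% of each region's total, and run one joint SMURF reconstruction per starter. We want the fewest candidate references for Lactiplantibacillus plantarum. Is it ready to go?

This fit also has something locked, so something else will move. Equal contribution to every amplified region is my zinc, and the reference frequencies are my occupancy. The direction differs, though. Excess PCR product in one region can raise absent references above zero if they amplify only there, and read errors can bring in close neighbours. I would overstate our uncertainty about L. plantarum.

The plan needs an addition, because joint fitting of counts can resolve a species worse than one region does. I'll run each region alone too, under the same settings. Using all the species' groups, with frequencies split equally among members and normalized to p, I'll report exp(−Σ p ln p) for each run. The lowest gives my provisional list, to be checked against an isolate's full-length Sanger sequence.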